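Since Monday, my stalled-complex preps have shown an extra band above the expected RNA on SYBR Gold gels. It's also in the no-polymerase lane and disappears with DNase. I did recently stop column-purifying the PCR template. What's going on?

That band is DNA, almost certainly from your unpurified PCR, since it needs no RNA polymerase, disappears with DNase, and SYBR Gold stains both DNA and RNA. If it's small, it's probably leftover primer or primer dimer that the column used to remove. If it's larger, it's a PCR side product or the template itself, now loaded more heavily.

To identify it, run the crude PCR, some old purified template and each primer beside a prep. The simplest fix is to go back to the column. Exonuclease I will remove leftover primers but leaves double-stranded products, and a side product that survives the column calls for a higher annealing temperature or gel purification.

I'd resume purifying even if the band is out of your way, because crude PCR also brings dNTPs, active DNA polymerase and extra DNA ends that can bind RNA polymerase. This week's preps are probably fine for qualitative work if the RNA size and yield look normal, but remake any intended for quantitative measurements. If you just need a clean picture, DNase-treat only the gel aliquot, since the complexes need their template intact.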